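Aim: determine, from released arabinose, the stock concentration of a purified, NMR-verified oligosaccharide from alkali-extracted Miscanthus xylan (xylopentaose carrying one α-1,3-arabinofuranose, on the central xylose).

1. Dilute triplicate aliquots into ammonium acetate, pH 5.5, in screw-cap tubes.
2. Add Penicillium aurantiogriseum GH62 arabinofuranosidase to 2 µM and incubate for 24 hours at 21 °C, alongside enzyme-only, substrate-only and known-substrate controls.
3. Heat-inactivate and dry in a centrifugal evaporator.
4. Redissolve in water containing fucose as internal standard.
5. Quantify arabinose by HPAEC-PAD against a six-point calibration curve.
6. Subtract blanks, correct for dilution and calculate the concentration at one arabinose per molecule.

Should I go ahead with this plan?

The calculation needs every molecule to give up exactly one arabinose, so I first want to know whether this substrate could resist the enzyme. GH62 enzymes remove arabinofuranose from singly substituted xylose residues, typically in cereal arabinoxylan. Miscanthus xylan can carry obstacles, including acetyl groups, feruloyl esters and arabinose capped by another sugar. However, alkali extraction removes the esters, and the NMR structure excludes both a capped arabinose and a doubly substituted xylose.

Could the chain be too short for an enzyme that normally meets a polymer? Two xylose residues on either side of the branch should provide adequate contact with the binding cleft. Although 21 °C is cool, 2 µM enzyme for 24 hours at a suitable pH is generous, and the known-substrate control would expose an inactive preparation. Trace xylanase activity might shorten the backbone, but it could not create extra arabinose.

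Next I consider gains and losses during handling. The arabinofuranosyl bond is acid-labile, but brief heating at pH 5.5 should barely affect it. Any free arabinose in the stock will appear in the substrate-only control, and sugar arriving with the enzyme has its own blank. Ammonium acetate is largely removed on drying, whereas arabinose is not volatile. Adding fucose afterwards means it cannot correct for earlier losses, but there is no precipitation or cleanup step where I would expect much to disappear. HPAEC should readily separate fucose, arabinose and xylopentaose, and calibrating with arabinose avoids needing the oligosaccharide's own detector response.

I would go ahead as planned. The risk of underestimating the stock through incomplete release looks small for this structure, and I am fairly confident that the blank-corrected arabinose will give its molar concentration.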